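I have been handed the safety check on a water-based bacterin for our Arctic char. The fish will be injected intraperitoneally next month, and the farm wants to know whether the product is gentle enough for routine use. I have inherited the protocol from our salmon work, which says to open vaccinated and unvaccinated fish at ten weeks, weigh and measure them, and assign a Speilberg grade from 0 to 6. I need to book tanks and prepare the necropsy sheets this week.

What catches my eye is that this vaccine contains no oil. It may cause few adhesions, and adhesions are mainly what Speilberg grades. Pigment counts only at grades 5–6. Rainbow trout often develop pigment without adhesions after plain bacterin, so if char do likewise, my sheet will miss it. The trout evidence is thin and char may differ, so I have to look.

I will book tanks for vaccinated, uninjected and buffer-injected fish, since injection itself can leave pigment. If we add an adjuvant, I will need antigen alone and an oil-adjuvanted benchmark too. Ten weeks alone could miss reactions that fade. Three and ten weeks suit trout at 15 °C, and I will reconsider those dates for our water temperature.

My sheet will ask about distension before any cutting. I will open the belly away from the injection site and note fluid and vaccine residue separately. The essential change is two columns beside Speilberg, one for pigmentation and one for adhesions, each graded 0 (none), 1 (single), 2 (moderate) or 3 (extensive). I must inspect the fat under the injection site.

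None of those scores captures microscopic damage. Even from normal-looking char, I will fix the injection site with its fat, anterior kidney, spleen, liver and heart. Hematoxylin and eosin will show inflammation and necrosis, and martius scarlet blue will show fibrin in red. Fibrin inside vessels would suggest thrombosis without proving the vaccine caused it. Unvaccinated fish can also have fibrin, melanomacrophages, Mott cells and liver vacuolation, so I will compare timing, location and frequency with same-day controls.

For each date, I will compare each score across groups with Kruskal–Wallis and Dunn's tests and list every finding as affected/examined. Finally, I will check K = 100 × weight (g) / fork length (cm)³ against my necropsy notes, because a fluid-filled char could pass for a well-fed one.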